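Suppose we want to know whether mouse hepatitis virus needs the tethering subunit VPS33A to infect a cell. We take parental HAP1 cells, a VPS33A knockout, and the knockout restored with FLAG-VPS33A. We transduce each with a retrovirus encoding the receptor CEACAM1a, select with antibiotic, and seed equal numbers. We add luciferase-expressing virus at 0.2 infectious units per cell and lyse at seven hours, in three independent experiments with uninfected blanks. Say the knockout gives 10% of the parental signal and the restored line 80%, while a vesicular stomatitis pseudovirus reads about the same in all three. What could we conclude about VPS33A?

The three lines differ in their transduction histories as well as in VPS33A. Each received CEACAM1a separately, and antibiotic selection sets only a minimum level of expression. The vesicular stomatitis pseudovirus uses other receptors, so it cannot correct for unequal CEACAM1a.

To explain the result by chance, however, receptor expression would have to be low enough in the knockout to cost 90% of the signal, yet nearly normal in its restored derivative. Selected pools made with the same vector average over many integration sites and would typically differ modestly, perhaps by up to twofold as a rough estimate. Retroviral expression also tends to supply ample receptor. An accidental tenfold deficit that happens to track VPS33A status is therefore unlikely. Loss of VPS33A could itself alter receptor trafficking, but that would be a real, indirect requirement, which surface staining for CEACAM1a would distinguish.

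The knockout might also carry unrelated clonal changes, grow more slowly or express reporters poorly. Recovery from 10% to 80% argues strongly against unrelated changes, since the restored line shares that background. Equal pseudovirus signals argue against large differences in cell number, general uptake or reporter production. At 0.2 infectious units per cell, about 18% of cells would be infected, so saturation is unlikely to distort the comparison.

The supported conclusion is that VPS33A is needed for efficient early mouse hepatitis virus infection in these cells, with its loss reducing the signal about tenfold. The requirement is selective, because the pseudovirus is unaffected, and apparently not absolute, provided the residual signal exceeds the blanks. The pattern fits a need for late endosomal or lysosomal delivery, since vesicular stomatitis virus can fuse earlier. However, a seven-hour readout does not separate entry from early replication, and VPS33A belongs to both HOPS and CORVET, so identifying the step and the complex would require further experiments.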